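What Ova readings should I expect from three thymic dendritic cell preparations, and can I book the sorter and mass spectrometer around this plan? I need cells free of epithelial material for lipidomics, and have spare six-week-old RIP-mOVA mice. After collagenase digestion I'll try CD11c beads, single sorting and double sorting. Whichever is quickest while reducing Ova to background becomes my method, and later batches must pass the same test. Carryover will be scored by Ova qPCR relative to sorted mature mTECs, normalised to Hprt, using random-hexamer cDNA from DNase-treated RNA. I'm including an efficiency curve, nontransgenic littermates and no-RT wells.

Mature mTECs express the RIP-mOVA transgene, so if stray epithelial cells were the only source, I would expect most Ova in the bead preparation, less after one sort and least after two. DNase and no-RT wells cover genomic DNA, littermates cover nonspecific amplification, and the efficiency curve supports the comparison. I would believe a positive signal was transcript.

Epithelial material comes in several forms, though. There are whole cells, attached fragments, engulfed debris and membrane incorporated into the dendritic cell's own surface. Thymic dendritic cells routinely acquire material from mTECs, and sorting chiefly removes the whole cells and doublets. Acquired RNA, or low transgene expression in the dendritic cells themselves, could leave Ova on a plateau above littermate background however often they are sorted. Littermates cannot distinguish these sources because they lack the transgene altogether.

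The opposite result worries me more. Transferred membrane need carry no message, and engulfed RNA can be destroyed while lipid remains. Ova could reach background in cells still holding epithelial lipids. It is also expressed unevenly among epithelial cells, so cortical cells and many mTECs could contaminate a batch almost invisibly. The quickest method might then win because the test misses its contaminants, and every later batch would inherit that reassurance.

I therefore cannot predict that any preparation will reach background, or treat one that does as free of epithelial lipid. The attainable target is dendritic cells free of separate epithelial cells, with acquired material acknowledged as part of their lipidome. Beads alone are unlikely to deliver that from a sticky thymic digest.

I would drop Ova as the acceptance test and book one sorter pilot, comparing single and double sorts of live, CD45-positive, CD11c-high singlets by counting keratin-positive cells and conjugates on cytospins. If one sort is as clean as two, adopt it, and otherwise use two, carrying that count forward as the batch test. Book the mass spectrometer after that, provided the question tolerates naturally acquired epithelial lipid, because none of these three methods can promise to remove it.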